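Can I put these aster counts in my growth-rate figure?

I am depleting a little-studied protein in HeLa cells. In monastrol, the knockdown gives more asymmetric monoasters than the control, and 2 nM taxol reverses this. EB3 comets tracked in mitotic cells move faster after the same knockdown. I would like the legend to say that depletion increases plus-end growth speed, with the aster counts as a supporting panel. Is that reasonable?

Taxol-rescued asymmetry can arise from losing either a promoter or a suppressor of assembly, so it can mislead when it is your only evidence for direction. You have already measured faster plus ends with mitotic EB3 tracking, however, and that is exactly what your legend claims. Go ahead as planned. Lead with the comet speeds and present the asters as support.

The link between aster shape and growth varies across labs and may not be universal, so check that the two agree in any new cell line. In yours, they do.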